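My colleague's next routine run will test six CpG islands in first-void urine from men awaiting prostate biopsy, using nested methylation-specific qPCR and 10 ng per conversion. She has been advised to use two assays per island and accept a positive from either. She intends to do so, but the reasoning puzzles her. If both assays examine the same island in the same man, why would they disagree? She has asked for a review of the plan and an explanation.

Her plan is sound. In this material, assays on different regions and strands of one island often detect substantially different patients. Some pairs are nearly redundant, but she cannot assume that hers will be, and collecting urine after a rectal exam does not remove the disagreement.

The cause is unsettled. One possibility is sampling error, with parts of the island unequally represented in the urine DNA. Another is patchy methylation, which would leave one region methylated and the other not. A second region would help in either case. A third possibility is sporadic signal from incomplete bisulfite conversion, in which case combining would add little diagnostic value. She can proceed without choosing among them.

1. Design one forward-strand and one reverse-strand assay on different regions of each island, with each assay's outer primers under 200 bp apart.

2. Run both on every man. Call the island positive when either amplifies, and keep the stronger signal. Requiring agreement would discard the very patients that the second assay is there to find.

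3. Budget for extra false positives. Compared with the more sensitive assay alone, she should expect a few to about 25 percentage points more sensitivity and up to about 20 points less specificity, usually much less. Some of the added biopsy-negative men may have missed cancers. The gain usually exceeds the loss for an individual island, although the benefit across a whole panel has yet to be established.

4. For any pair that disappoints, compare the fraction of cases added by the second assay with the fraction of controls added. Keep it where the extra cases justify the false positives. This rule works whichever explanation is right.

She should go ahead with twelve assays, score each man out of six islands, and require the smallest number of positive islands that meets her target specificity.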